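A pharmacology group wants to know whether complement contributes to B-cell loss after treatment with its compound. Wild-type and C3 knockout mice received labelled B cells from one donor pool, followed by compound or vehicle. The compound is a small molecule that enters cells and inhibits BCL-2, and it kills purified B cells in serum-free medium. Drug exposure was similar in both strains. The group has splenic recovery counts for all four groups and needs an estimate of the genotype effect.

Vehicle recovery equals cells transferred times baseline recovery fraction. Treatment multiplies this by 1 − d, where d is depletion. Therefore, within each genotype, d = 1 − (treated recovery / mean vehicle recovery).

When an agent must first complex with host IgG, d also depends on each strain's antibodies, and both strains need the same added IgG before comparison. This compound acts directly on BCL-2 and works without serum, so no such term enters. Use the existing four groups, subtract knockout d from wild-type d, and report that difference with its confidence interval.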